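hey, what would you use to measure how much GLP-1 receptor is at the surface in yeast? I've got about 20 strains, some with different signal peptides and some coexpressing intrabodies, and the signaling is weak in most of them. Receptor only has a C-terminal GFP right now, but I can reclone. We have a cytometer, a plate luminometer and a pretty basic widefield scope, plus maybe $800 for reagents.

I'd use a far-red fluorescent exendin(9-39) on the cytometer. It needs no recloning, and as an antagonist it should be less sensitive than an agonist to intrabody effects on conformation. Your GFP gives total expression in the same cells, though it can't report surface levels alone. One small vial may fit your budget, but get a quote first.

Titrate about 1 to 300 nM on your best strain, then stain the panel at a near-saturating concentration for one to two hours on ice in PBS with 0.1% BSA. Wash quickly and gate out dead cells, which soak up probe. Include a no-receptor strain and a 100-fold excess of unlabeled peptide to define background. If staining is poor, try gentle Zymolyase treatment in 1 M sorbitol, since the wall can limit access.

There are two good alternatives, both needing a tag just after the signal peptide cleavage site:

- HiBiT with extracellular detection on your luminometer is best if binding is too faint. Pilot it on two or three strains, with and without wall digestion, and include a cytosolic HiBiT control for lysis.
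- An HA tag with a fluorescent antibody is cheaper and detects receptor regardless of folding, but needs spheroplasts.

An intrabody may help more receptor reach the surface while reducing signaling per receptor, so compare both staining and signaling against a strain with the same signal peptide and no intrabody, or ideally an irrelevant one.

Before ordering, look at the GFP on your scope. Perinuclear rings or bright vacuoles suggest a trafficking problem, while a peripheral rim can just be cortical ER.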